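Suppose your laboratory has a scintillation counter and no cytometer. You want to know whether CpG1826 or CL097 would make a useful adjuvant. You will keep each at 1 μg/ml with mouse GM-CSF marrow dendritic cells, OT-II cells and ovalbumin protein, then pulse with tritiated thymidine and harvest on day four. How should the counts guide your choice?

Taken alone, they could cost you CpG, an adjuvant that works in animals. These agonists suppress proliferation in this co-culture, whichever instrument reads it. So plate everything four ways, including your antigen-only controls: with vehicle, with the nitric oxide synthase inhibitor L-NMMA at 40 μM, with the cyclooxygenase inhibitor indomethacin at 10 μM, and with both. Read each well against its similarly treated control. You will recover most with both drugs. Probably either pathway can suppress by itself, although that L-NMMA dose may just be too low. Show all the counts, then let immunised mice decide the adjuvant.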